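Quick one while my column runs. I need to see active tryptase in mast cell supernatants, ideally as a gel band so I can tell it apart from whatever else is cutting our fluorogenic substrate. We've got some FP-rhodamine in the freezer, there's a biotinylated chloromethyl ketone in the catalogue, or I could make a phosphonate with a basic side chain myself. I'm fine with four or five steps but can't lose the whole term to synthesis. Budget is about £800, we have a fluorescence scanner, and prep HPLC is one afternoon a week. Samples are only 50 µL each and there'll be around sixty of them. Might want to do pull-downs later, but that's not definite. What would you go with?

I'd try the FP-rhodamine first. It's free, it suits your scanner, and an afternoon's pilot could save you the synthesis. It labels serine hydrolases broadly, but the gel and a couple of competitors should let you pick out tryptase.

Label 15 µL of supernatant with 1–2 µM probe for 30–60 minutes at room temperature, then boil in reducing sample buffer and run a 12% gel. Collect in serum-free buffer without BSA if you can, and add heparin at about 50 µg/mL to keep the tetramer active. Use pooled spare material for the pilot, alongside a dilution series of purified tryptase to check sensitivity and the old probe stock.

Expect a diffuse band or doublet around 30–36 kDa. Chymase and cathepsin G run close by, so size alone won't settle it. Tryptase labelling should disappear after pretreatment with 100 nM nafamostat but survive soybean trypsin inhibitor, which blocks those two and many other trypsin-like enzymes. Confirm the position once by western blot. Run the same inhibitors in your fluorogenic assay too, since that tells you how much of the cleavage is tryptase. Sixty samples will take five or six gels, with a common reference lane on each.

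If the band is faint or crowded, buy the biotinylated chloromethyl ketone, provided it has arginine or lysine at P1. It should fit your budget and would serve for pull-downs, though it means streptavidin blots and can label cysteine proteases too. Include a no-probe lane to reveal endogenous biotinylated proteins.

I'd only make the phosphonate if both fail or you need better selectivity for a longer project. An alkyne version would cover gels and pull-downs, but with protecting groups and weekly HPLC it could easily take six weeks. Meanwhile, freeze your samples in single-use aliquots at −80 °C.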